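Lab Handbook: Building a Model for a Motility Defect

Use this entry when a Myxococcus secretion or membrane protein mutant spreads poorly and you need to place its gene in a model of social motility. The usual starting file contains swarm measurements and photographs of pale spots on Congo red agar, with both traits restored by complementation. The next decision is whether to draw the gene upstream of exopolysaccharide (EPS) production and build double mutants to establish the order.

Establish the EPS defect before building strains around it. At the customary 20–30 µg/mL, Congo red can suppress an envelope mutant's growth and make it look EPS-poor. Complementation also restores tolerance, so the photographs leave both explanations open. Steps 2 and 3 carry the decision.

1. Repeat the spots on matched dyed and undyed plates, including parent, mutant, complemented strain and an EPS-negative reference. Start with five days at 33°C. Log growth and color separately, because thinning confined to dyed plates suggests toxicity.

2. Count survivors from tenfold dilutions on 1.5% agar with and without Congo red, in three replicates. Dilution exposes losses that heavy spots mask. Divide CFU/mL on dye by CFU/mL without it to get plating efficiency, then divide the parental value by the mutant value to get fold sensitivity.

3. Grow all four strains on 0.5% agar with calcofluor white at 50 µg/mL and, separately, trypan blue at 20 µg/mL. This tests EPS independently. Require similar growth and a faint negative reference, and cut the concentration if growth suffers, or the same ambiguity returns.

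4. Challenge sensitive mutants with vancomycin, rifampin and ampicillin alongside the parent. The outer membrane normally restricts bulky or hydrophobic drugs, so increased sensitivity to just the first two supports a barrier defect. Use several probes because any one may miss it.

5. Draw the EPS link and proceed to double mutants if several stains are weak despite comparable growth. Record any accompanying dye sensitivity, since a strain can have both problems.

6. Leave the link out if survival drops but the other stains are normal. Enter "Congo red sensitive, no detectable EPS defect" and investigate other causes of poor spreading. Subtle EPS changes remain possible. This effect has been documented only narrowly, so check each new mutant individually.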